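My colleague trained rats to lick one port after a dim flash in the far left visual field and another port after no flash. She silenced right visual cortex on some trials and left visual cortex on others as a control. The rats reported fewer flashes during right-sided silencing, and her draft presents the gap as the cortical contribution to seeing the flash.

That gap may mostly reflect willingness to answer "yes", which contralateral silencing can lower and ipsilateral silencing can raise. She should interleave left, right and simultaneous bilateral silencing, matching light per site and including blanks, then compare each with laser-off trials. If false alarms move oppositely on unilateral trials and return to baseline bilaterally, the remaining bilateral loss of psychometric slope estimates the visual contribution, which may be much smaller. Support comes from mouse whisker work and findings elsewhere vary, so she must check that cancellation occurs in her rats.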